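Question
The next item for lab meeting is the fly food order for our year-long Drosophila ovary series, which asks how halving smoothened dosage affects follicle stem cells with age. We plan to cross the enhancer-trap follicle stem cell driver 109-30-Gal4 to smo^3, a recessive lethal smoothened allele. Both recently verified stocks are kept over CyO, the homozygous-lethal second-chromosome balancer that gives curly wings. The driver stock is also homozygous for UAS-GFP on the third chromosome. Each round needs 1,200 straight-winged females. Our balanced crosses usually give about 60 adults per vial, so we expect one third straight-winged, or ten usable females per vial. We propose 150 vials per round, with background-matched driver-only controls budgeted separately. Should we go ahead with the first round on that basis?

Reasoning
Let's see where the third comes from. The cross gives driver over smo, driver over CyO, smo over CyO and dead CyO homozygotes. Of sixty adults in a vial, about twenty should therefore be straight-winged, and ten of those female. That makes 1,500 from 150 vials, which is 300 more than we need. The sixty comes from balanced crosses, so the dead CyO homozygotes are already allowed for, and every daughter inherits UAS-GFP because the driver stock is homozygous for it.

Is there a reason for driver over smo^3 to fall short? The allele is a recessive lethal, and its balanced stock shows that one working copy is enough to reach adulthood. An enhancer trap can damage the gene it lands in, and ours may be kept over CyO for that reason. But recessive defects in different genes complement, so the insertion would have to disable smoothened itself to remove this class in that way. Nothing we have points to that gene among the thousands on the second chromosome. Gal4 with GFP is already tolerated in the driver stock, and recent verification makes a wrong genotype unlikely. I expect ordinary ratios.

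So yes, let's order the 150 vials and start the first round, with the matched driver-only controls on their own budget. We can fall a fifth below the expected yield and still reach 1,200. We'll tally females during collection and size the next order from that count.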